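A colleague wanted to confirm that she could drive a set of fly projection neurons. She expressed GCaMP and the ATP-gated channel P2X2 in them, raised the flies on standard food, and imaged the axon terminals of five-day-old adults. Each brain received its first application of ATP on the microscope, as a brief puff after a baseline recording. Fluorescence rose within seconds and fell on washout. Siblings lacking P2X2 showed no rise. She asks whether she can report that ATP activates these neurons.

Report the activation, using the terminal recordings and the ordinary analysis.

Terminal calcium becomes a poor guide when a channel has been altering a neuron's electrical activity for days. With a voltage-gated channel such as NaChBac, axonal responses can return to normal while spiking is almost absent, probably because slow depolarisations admit calcium and the terminals compensate locally. That kind of experiment needs spike counts against injected current at the age used for behaviour, or cell-body imaging if patching is impossible.

Here, the brains first received ATP on the microscope. P2X2 was present for days, but it needs its ligand to open, so the neurons had no sustained drive to adjust to. Baseline and response come from the same terminals only seconds apart, which is far too short for that slow adjustment.

She can finish as follows.

1. Correct the movies for motion, and discard trials in which the puff pushed the terminals out of focus.
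2. Outline the terminals on the resting image, using the same anatomical rule for both genotypes, and subtract the background.
3. Take F0 as the mean fluorescence before the puff, and calculate ΔF/F = (F − F0)/F0.
4. Average over a fixed response window and then over trials, giving one value per fly. Keep flies that responded weakly.
5. Compare these values with those of the siblings lacking P2X2, which control for the puff and for ATP itself.
6. Show the full time course, including recovery on washout.

The claim should be that brief ATP application activates these neurons and raises calcium in their terminals. Her experiment supports that statement without further recordings.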